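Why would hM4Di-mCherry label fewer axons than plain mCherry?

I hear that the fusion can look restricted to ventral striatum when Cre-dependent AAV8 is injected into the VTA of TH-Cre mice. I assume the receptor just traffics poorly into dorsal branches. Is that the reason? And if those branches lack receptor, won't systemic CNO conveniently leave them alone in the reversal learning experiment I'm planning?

The fusion can indeed stain mostly ventral striatum while plain mCherry stains more widely, with similar-looking midbrains. The reason is unsettled, as the observation is qualitative and compares different animals. The proteins may distribute differently, as you suggest. Alternatively, the mCherry vector may express more strongly or reach more lateral VTA and nigral neurons.

Poor trafficking wouldn't protect those branches, though. hM4Di inhibits firing at the cell body, so systemic CNO could lower their output anyway.

Prepare several mice with each vector, keeping serotype, promoter, titer, injection and survival time comparable. Stain equivalent sections side by side, image at fixed settings, and judge dorsal fiber label against VTA and nigral cell numbers. If you've labeled different populations, the fusion map might be accurate, so resolve that by co-expressing a distinguishable cell fill with the receptor. If populations and projections both coincide, go with the fusion map. If the same populations show additional territory with plain mCherry, include that territory among the possible sources of any reversal deficit.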